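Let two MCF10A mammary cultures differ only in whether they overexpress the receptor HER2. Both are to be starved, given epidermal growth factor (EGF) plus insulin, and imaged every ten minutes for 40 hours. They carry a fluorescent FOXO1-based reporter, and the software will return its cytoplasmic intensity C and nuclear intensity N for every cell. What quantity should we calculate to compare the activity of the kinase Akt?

Phosphorylation moves the reporter out of the nucleus, raising C and lowering N. Thus R(t) = C(t)/N(t) follows reporter phosphorylation at time t after stimulation.

Reading R as Akt activity requires a further premise, namely that the response depends specifically on Akt. In starved MCF10A cells given EGF plus insulin, that premise holds only after about one hour. An initial slope or peak therefore cannot serve as the Akt score, and the window must start at least an hour after stimulation.

The premise also supplies a test, because blocking Akt should suppress an Akt-dependent response. Titrate two Akt inhibitors, MK2206 and ipatasertib, against vehicle in both cultures. Call the periods in which they suppress the response P and Q. Choose a window W that lies within both and excludes the first hour.

Finally, R has a ceiling, which it may reach during the first 4–8 hours. A window such as 8.5–40 hours avoids that stretch.

For each cell, calculate **S = median of R(t) over W**, and compare S between the cultures.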